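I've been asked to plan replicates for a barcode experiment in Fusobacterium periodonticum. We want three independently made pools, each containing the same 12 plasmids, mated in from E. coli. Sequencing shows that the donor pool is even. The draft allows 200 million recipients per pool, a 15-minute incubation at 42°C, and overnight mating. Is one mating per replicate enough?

Skewed input would be the obvious worry, but the sequencing settles that.

What I can't justify is relying on a generic stress to deliver enough founders. Different bacteria respond to different stresses, and when transfer stays rare, chance decides which constructs get through. Untreated F. animalis manages 10^-8 to 10^-7 per recipient. If ours is similar and heat does nothing, each pool starts from 2 to 20 transconjugants, and I could mistake random absences for biological variation. I need about 66 per pool for 95% confidence of getting all twelve.

In one F. animalis strain, heat gives no significant benefit, while 12% ethanol for 15 minutes gives about fourfold. Nobody knows why, so I can't assume that it carries over. I'll compare ethanol, heat and nothing on split cultures, washing before mixing and recording survival and total colonies. Then I'll size each replicate from the best yield. Until then, I'll pencil in seven billion recipients per pool, spread over several matings.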